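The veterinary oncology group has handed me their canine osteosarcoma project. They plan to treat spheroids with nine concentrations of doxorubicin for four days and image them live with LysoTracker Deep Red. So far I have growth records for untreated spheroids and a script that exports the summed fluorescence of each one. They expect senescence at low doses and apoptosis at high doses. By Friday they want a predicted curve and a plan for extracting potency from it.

Total Deep Red fluorescence in a live spheroid mainly reflects how much viable tissue there is, because the dye accumulates in the living outer layers. My prediction should therefore fall with dose, alongside ATP. I might have drawn a senescence hump, but arrest raises mean intensity only slightly while leaving the spheroid smaller than its control. I also should not hold the curve high until cells visibly die, since that could put the decline severalfold too high in dose.

I will sketch one descending sigmoid if arrest and killing overlap. If they separate, I expect a modest drop followed by a larger one. My procedure will be as follows.

1. I will keep spheroids below about 450 µm to avoid spontaneous apoptotic cores, and measure ATP in spare wells on dosing day.
2. I will add a caspase-3/7 probe with the drug. After treatment I will add 20 nM Deep Red and follow uptake to fix a reading time, probably near eight hours.
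3. I will record total and mean fluorescence, area, and perimeter²/(4π × area). That index climbs above one with disintegration, which could otherwise pass for growth.
4. I will normalize to vehicle and estimate each phase's EC50 halfway between its local maximum and minimum.
5. I will measure ATP in the imaged wells, looking for EC50 agreement within about twofold.
6. I will find the dose where final ATP equals starting ATP, tentatively calling lower doses cytostatic and higher ones cytotoxic. Small, intact, bright spheroids with little caspase signal would support arrest, while dimming with caspase activation would support killing.

Support for this approach is narrow and comes from human prostate cancer models, so the ATP comparison will decide whether I trust it in dog cells. I would check again for longer treatments, a drug acting on lysosomes, or another LysoTracker variant.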